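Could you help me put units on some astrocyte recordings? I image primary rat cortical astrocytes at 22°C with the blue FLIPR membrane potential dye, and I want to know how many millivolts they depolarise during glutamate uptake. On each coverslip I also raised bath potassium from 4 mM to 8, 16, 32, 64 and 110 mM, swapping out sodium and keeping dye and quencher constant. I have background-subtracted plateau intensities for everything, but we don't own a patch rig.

Estimate the dye's apparent charge, z, and compare it with −0.7 before you quote any millivolts. For each preparation, plot ln(F/F0) against ln(K/4 mM), with F0 your baseline intensity. Omit the 8 mM point, since this Nernst fit uses only steps above 10 mM. Leave the intercept free and confirm that the line is straight. Its slope is −z.

If the slope is about 0.6–0.7, calculate each glutamate response as ΔV = (25.4 mV/|z|) × ln(F/F0). Where K⁺ controls the potential, you can get within roughly 10% of voltage clamp, although support for that figure is thin and comes from another cell type.

If it is well under 0.6, borrow a rig and verify the calibration first. Cultured astrocytes need not be K⁺-dominated, and steps that fall short of the predicted voltage could exaggerate your answer twofold or more.

If it reaches 1, suspect that your answer is too small. That is also the risk in using the Goldman-Hodgkin-Katz equation with published permeabilities, because excessive Na⁺ and Cl⁻ terms shrink the calculated voltage span.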